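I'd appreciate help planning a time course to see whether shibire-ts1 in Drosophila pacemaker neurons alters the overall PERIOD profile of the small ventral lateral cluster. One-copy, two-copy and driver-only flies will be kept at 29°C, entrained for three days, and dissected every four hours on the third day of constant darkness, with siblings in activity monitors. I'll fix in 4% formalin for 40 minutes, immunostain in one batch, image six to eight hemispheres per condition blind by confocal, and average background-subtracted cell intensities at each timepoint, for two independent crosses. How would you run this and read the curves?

PERIOD in the small ventral lateral neurons normally accumulates overnight, peaks in nuclei around subjective dawn and falls to a trough near dusk. Averaging cells at different phases would flatten that curve, but they would need to be many hours apart. A spread of two hours either way costs only roughly 5 to 15% of the amplitude, and these cells are just three days out of entrainment. Your question also concerns the cluster's overall profile, so the average is the right measurement.

Run it as planned. Collect all genotypes together at the six timepoints under dim red light, and co-stain for PDF so that you can find the small cells at the PER trough. Use fixed, nonsaturating confocal settings. Average cells within each hemisphere, treat brains as the replicates, and plot the two crosses separately before combining them.

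Compare mean level, amplitude and peak time, using a genotype-by-time analysis and cosinor fits. A later peak indicates a delay, a smaller peak-to-trough difference indicates a weaker cluster rhythm, and a vertical shift indicates altered PER abundance. Check timing against the siblings: a 26-hour period predicts a lag of roughly four to six hours by day three. A change that repeats in both crosses and grows from one copy to two is good evidence that shibire-ts1 alters the profile.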